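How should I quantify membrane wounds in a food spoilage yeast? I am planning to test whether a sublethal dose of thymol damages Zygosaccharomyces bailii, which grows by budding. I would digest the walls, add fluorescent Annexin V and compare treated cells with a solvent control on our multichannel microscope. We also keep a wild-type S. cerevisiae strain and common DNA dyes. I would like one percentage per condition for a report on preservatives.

Add Calcofluor white so that you can tell which patches are on bud scars. In digested S. cerevisiae, scars bind Annexin V with no stress applied, and a simple positive count includes them. Scars show up as chitin rings. Mild SDS produces additional patches on chitin spots, so throwing out everything that stains with Calcofluor loses real damage.

That is known for wild-type S. cerevisiae in rich medium. You will need to see whether your species and thymol behave similarly.

1. Set up your thymol and solvent cultures. As a reference, grow your S. cerevisiae in YPD for three hours with and without 0.02% SDS.
2. Use Zymolyase 100T, 50 µg/ml, in buffered 1.2 M sorbitol. Ninety minutes at room temperature works for the reference, but check that it suits Z. bailii.
3. Rinse in sorbitol buffer, label with Annexin V for 20 minutes in its calcium-containing binding buffer, and then add Calcofluor.
4. Examine the solvent control first, noting how common patches are and whether most sit on rings. If signal is everywhere, suspect dead cells or harm from digestion. If you see none, make sure the SDS reference lights up.
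5. Leave out ring patches and count cells with any other patch, whether or not it is on a chitin spot.
6. On undigested cells, compare dye uptake with solvent only, thymol, 20 mM EGTA, and thymol plus EGTA. The reference assay uses 2 ng/ml DAPI in YPD for 15 minutes.

Don't call thymol harmless just because little dye enters. In the SDS reference, only a tenth or so of cells stain, against about three quarters with EGTA present. The chelator may interfere with resealing or increase the injury, so neither number is an exact wounding rate.

Provided the controls hold up, put the percentage of cells with signal outside rings in your report, with thymol and solvent side by side.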